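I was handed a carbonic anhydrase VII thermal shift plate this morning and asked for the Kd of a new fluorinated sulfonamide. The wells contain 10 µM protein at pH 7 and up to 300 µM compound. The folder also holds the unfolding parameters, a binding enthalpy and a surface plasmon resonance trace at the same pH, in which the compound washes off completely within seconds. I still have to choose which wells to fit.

Do I have any reason to leave out the high doses? I would if this were a picomolar binder whose Tm stalled at one equivalent, a behavior tentatively blamed on slow release. Then I would anchor at the stoichiometric point and compare intrinsic constants at two pH values.

But this compound dissociates in seconds, while heating takes many minutes, so binding has time to equilibrate. I expect Tm to keep increasing past saturation. I will fit all the wells with the standard ligand-depletion model, look over the residuals as always, and report that Kd.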